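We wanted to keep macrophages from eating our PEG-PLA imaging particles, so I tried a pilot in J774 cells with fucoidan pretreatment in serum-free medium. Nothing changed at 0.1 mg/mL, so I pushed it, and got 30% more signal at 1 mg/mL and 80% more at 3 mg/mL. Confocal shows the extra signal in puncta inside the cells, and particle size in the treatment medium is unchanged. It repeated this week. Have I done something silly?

No, this looks like a real increase in uptake. At mg/mL doses in serum-free medium, fucoidan can increase macrophage uptake of bare PEGylated particles. That may vary with cell line and polymer, but your result fits. It competes for certain scavenger receptors, and the lack of inhibition at 0.1 mg/mL, a normal blocking dose, may mean your bare particles barely use them, though some particles need more to block.

The mechanism is uncertain. One possibility is macrophage stimulation, from either fucoidan itself or contaminating endotoxin. Alternatively, fucoidan may adsorb to the particles and act as a ligand, which needn't change their size measurably.

To separate these, repeat with fluorescent 70 kDa dextran at about 0.5 mg/mL for 30 minutes in place of particles. If that rises too, the cells are drinking more, and you can test endotoxin's contribution with polymyxin B at 10 µg/mL. If it doesn't, incubate particles with fucoidan, wash them, check zeta potential and give them to untreated cells. Increased uptake there implicates coating. Include labelled AcLDL to confirm that 0.1 mg/mL blocks.

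For your actual goal, I'd drop fucoidan and work on the PEG layer, starting with a denser coat of roughly 5 kDa PEG and particles around 100 nm or smaller. Compare formulations after incubation in serum that hasn't been heat inactivated, because serum-free assays miss the complement and other opsonins that drive clearance in vivo.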